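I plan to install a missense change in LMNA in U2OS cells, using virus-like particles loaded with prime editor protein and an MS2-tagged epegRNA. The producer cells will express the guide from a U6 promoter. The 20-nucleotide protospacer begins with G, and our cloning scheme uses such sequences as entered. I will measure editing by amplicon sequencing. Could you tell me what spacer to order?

An extra, mismatched G on the guide's 5′ end lowers particle-delivered prime editing roughly three- to fivefold at some targets in cultured cells. That problem arises when a protospacer starts with another base and someone prepends a G to suit U6.

Yours already starts with G. The promoter gets its preferred first base, that base matches the target, and the spacer stays 20 nucleotides long. Your cloning adds nothing, so there is no alternative 5′ design to compare. Order the native spacer and make your particles as usual.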